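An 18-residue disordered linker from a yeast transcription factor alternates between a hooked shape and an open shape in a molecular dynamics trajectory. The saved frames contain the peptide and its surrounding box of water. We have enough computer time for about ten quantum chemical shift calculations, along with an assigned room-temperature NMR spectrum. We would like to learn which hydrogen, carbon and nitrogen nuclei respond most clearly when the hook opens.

A shift calculated from one frame arises from several contributions. Write it as δ = μ + b + g + w, where μ is the state's true shift, b is the method's bias, g reflects small variations in peptide geometry, and w reflects the momentary positions of any included waters.

Subtracting the two state means removes b wherever it is shared. The fluctuating terms behave differently: if independent, they give a within-state variance s² = var(g) + var(w). A spectrometer averages over countless water arrangements, but five frames cannot, and var(w) can swamp most differences in μ, particularly for protons and side chains. Using only a continuum eliminates w at the price of underpredicted amide proton shifts. Since that price falls mainly on b, it is worth paying. The procedure follows.

1. Pick a representative frame per shape and its four nearest matches, within about 2 Å RMSD.
2. Relax each with PM7 in a frozen first water shell to hold its shape, then discard all waters.
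3. Start with UCBShift-X, SPARTA+ or PPM. For the nuclei they cover, these inexpensive predictors tend to discriminate at least as well as DFT.
4. Obtain GIAO shieldings σ with ωB97X-D3/cc-pVDZ in COSMO (ε = 78.4), and convert with δ = σ(reference) − σ + δ(reference).
5. Divide separation by spread: S = |mean_A − mean_B| / √[(s_A² + s_B²)/2]. Equally wide Gaussians overlap by under 10% when S exceeds 3.29, so use that cutoff.
6. Score all nuclei, because atom type does not foretell success. Expect most to fail, and prefer those that several methods select.

The cancellation of b may fail where an amide swaps water for an internal hydrogen bond. The measured spectrum averages all shapes, so it serves only to reveal offsets. Evidence for this approach is narrow and other groups' findings vary. Test it by repeating a few residues with waters retained and comparing s.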